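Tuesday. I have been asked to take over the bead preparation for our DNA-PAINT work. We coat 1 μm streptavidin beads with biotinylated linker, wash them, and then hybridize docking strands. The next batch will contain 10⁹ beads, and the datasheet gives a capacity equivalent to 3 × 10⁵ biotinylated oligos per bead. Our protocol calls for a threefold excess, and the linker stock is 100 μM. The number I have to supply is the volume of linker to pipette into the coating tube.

My first thought is whether I can trust the datasheet. On beads made this way, imagers may find only hundreds of sites, about a thousand times fewer than the capacity suggests. That matters when someone needs a site number for an imager binding model, and then I would count binding events over whole beads and invert a kinetic simulation.

But I am dosing linker. What consumes it is the streptavidin available to biotinylated oligos, and that is what the capacity describes. Whether an imager can later reach a docking strand does not enter this calculation, so the ordinary arithmetic applies.

The batch can hold 10⁹ × 3 × 10⁵ = 3 × 10¹⁴ oligos. Dividing by Avogadro's number gives about 500 pmol. A threefold excess is 1.5 nmol, and the stock contains 100 pmol per μL, so I need 15 μL.

I will add that, incubate with mixing, and wash away the unbound linker before hybridization. The excess should cover modest variation between lots. I will label the tube with the lot number and the amount added.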